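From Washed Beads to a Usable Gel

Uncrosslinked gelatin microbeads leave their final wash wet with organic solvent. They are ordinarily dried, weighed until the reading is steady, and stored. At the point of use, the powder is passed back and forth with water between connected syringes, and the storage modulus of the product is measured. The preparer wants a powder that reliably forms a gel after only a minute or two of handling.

How the solvent is removed determines how readily the powder wets, which a steady weight cannot show. High vacuum is tempting because it needs no heat, yet it delays hydration. Beads must hydrate before shear can bind them, so a short mix then yields a weaker gel.

For prompt use, expose a thin layer to air at atmospheric pressure, 25 °C and about 25% relative humidity for 24 hours, and package it with no vacuum stage. Powder already dried under vacuum remains usable, provided it stands in water for an hour before being mixed.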